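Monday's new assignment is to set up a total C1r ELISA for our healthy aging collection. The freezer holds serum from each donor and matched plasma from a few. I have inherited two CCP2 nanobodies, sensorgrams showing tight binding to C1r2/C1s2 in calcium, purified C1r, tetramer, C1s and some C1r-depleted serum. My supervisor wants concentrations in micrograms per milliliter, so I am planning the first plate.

What form will my analyte be in? Nearly all of it will be inside C1, together with C1s and C1q, and that probably buries the epitopes. The sensorgrams cannot reassure me, since they omit C1q and test each binder alone. An equilibrium estimate might say C1 falls apart on dilution, but serum can read blank at 1:100 even without added calcium. I need to break the complex deliberately by chelating its calcium.

1. I will make PBS with 0.05% Tween-20, 0.5% BSA and 5 mM EDTA, which takes 1 mL of 0.5 M EDTA per 100 mL. No calcium goes in. This is the step that matters most.
2. I will mix 10 µL of serum with 990 µL of this buffer. A serum at 50 µg/mL becomes 500 ng/mL, and I will dilute onward in the same buffer to land on the curve.
3. My C1r standards get that buffer too. If I substitute tetramer, its mass times 0.52 gives the C1r mass.
4. I will capture for two hours at 37 °C, wash and detect. Preincubation is not known to be needed, so I will compare immediate loading against an hour in EDTA at 4 °C.
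5. I will run serum and purified C1r both with and without EDTA. An increase restricted to serum would indicate unmasking.
6. I will check that more EDTA gives no further increase, and that matched EDTA plasma at 1:100 agrees with treated serum.
7. Depleted serum and purified C1s must read near blank, since cross-reaction with C1s is possible.
8. Corrected concentrations must agree across dilutions. Spike recovery alone could look fine while endogenous C1r remained hidden.

The evidence behind this is slight and supports detection only. I will hold back donor concentrations until these checks pass.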